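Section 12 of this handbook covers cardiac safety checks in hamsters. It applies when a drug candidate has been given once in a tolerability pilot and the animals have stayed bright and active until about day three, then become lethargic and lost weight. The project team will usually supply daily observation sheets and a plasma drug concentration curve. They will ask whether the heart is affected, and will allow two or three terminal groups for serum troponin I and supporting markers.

1. Establish how long the hamsters look well, and sample within that interval. Bleeding at peak exposure can precede injury, while bleeding at illness can follow marker clearance despite lasting damage.
2. Collect at about 24 and 48 hours, adding 6–8 hours if possible. Troponin may fall after 36 hours or stay high, so both main times matter. Advance the 24-hour bleed if signs approach it.
3. Verify the timing locally, because laboratories disagree and these times come from other species. If numbers and humane endpoints permit, test 2, 6, 12, 24, 36, 48 and 72 hours.
4. Bleed time-matched vehicle controls identically, avoiding cardiac puncture, which can release troponin.
5. Weight troponin above myoglobin and heart-type fatty acid binding protein, which also come from skeletal muscle.
6. Fix heart tissue in glutaraldehyde for electron microscopy, including from sick animals. Routine histology can miss the injury and must not overrule raised troponin.
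7. Give bleeds during illness the lowest priority, and report negatives only for the times sampled, since release could have occurred at others.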